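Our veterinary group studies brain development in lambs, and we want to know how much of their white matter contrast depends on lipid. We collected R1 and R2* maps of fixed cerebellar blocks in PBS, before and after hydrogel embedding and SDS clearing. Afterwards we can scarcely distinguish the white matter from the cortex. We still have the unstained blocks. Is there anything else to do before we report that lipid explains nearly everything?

Rescan the blocks in 47.5% 2,2′-thiodiethanol (TDE), with a vial of the solution, once their volumes and rates stabilize. Clearing can roughly triple tissue volume, diluting nonlipid contrast even after PBS washing. TDE can reverse that expansion and restore some contrast. This recovery is poorly established and may not apply to lambs, so check that grey and white matter regain their starting volumes and measure each rate separately. Report 1 − (cleared contrast/baseline contrast) in both liquids, using white-minus-grey differences. Solvent effects and iron loss mean that neither value measures lipid alone.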